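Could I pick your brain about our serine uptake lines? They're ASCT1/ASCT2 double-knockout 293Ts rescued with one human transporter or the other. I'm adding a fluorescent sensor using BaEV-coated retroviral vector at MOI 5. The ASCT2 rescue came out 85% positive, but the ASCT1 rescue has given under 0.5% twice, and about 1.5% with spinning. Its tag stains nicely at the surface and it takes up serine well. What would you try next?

I'd repackage the sensor with VSV-G, which enters independently of both transporters. Use it for both rescues, starting at an MOI of about 0.3 to 1, and sort for matched sensor brightness so the lines stay comparable.

Your result points to receptor usage. BaEV is usually listed as using both transporters, but human ASCT1 on its own is a very poor entry receptor in 293Ts, even when it reaches the surface and transports serine well. A titre measured on ordinary cells mostly reflects ASCT2, so your effective MOI on the ASCT1 line is probably around a thousandth of the nominal 5. Spinning only buys a few fold, and more virus is unlikely to close that gap.

If you want to confirm the cause, one plate should do it:

1. Put the BaEV vector on both rescues and the unrescued double knockout, treating them identically, since spinning raises background too. Expect the ASCT1 rescue to be only a little above the knockout.
2. Run the VSV-G version alongside. If that also fails only in the ASCT1 line, look for a clonal problem after entry or with sensor expression.
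3. Check where the tag sits, since an extracellular tag could disrupt envelope binding while sparing transport. Untagged ASCT1 would test that, though I wouldn't expect it to restore useful entry.

If you're limited to the current stock, sort and expand the 1.5%, collecting several thousand cells. Recheck tag staining and serine uptake afterwards, because rare positives may be unrepresentative of the line. For future lines, put the sensor into the double knockout with VSV-G first and then add each transporter, so both share the same sensor population.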